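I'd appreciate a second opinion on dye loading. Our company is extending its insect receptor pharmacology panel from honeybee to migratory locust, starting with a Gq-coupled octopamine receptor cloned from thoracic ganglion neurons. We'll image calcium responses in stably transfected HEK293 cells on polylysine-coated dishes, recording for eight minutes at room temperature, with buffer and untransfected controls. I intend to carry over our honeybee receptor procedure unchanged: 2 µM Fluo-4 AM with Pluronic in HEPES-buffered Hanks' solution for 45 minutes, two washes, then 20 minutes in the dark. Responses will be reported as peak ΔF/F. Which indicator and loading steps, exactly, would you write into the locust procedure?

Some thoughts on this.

What actually changes when I move from honeybee to locust? Only the receptor does. Dye loading depends on the host cell's membrane, esterases and transporters. Locust neurons might need different handling, but the dye here goes into HEK293 cells, where Fluo-4 AM loads well.

Could the cells pump the dye out during recording? Some will leak, but I expect little loss over eight minutes at room temperature. The buffer control will reveal any drift or bleaching. I see no reason to add probenecid.

Does Fluo-4 suit the signal? A Gq-coupled receptor should release stored calcium through the host's own pathway, giving rises in the range this dye reports. Very large responses could be compressed, but nothing about a locust origin makes that more likely. Do I need a ratiometric dye? No, because peak ΔF/F in attached cells doesn't require absolute calcium values.

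Could octopamine activate the cells' own adrenergic receptors? It might at high concentrations. The untransfected control covers that, and changing the dye wouldn't help.

I am confident the procedure will carry over unchanged. I would write it this way. Load the cells with 2 µM Fluo-4 AM and your usual Pluronic concentration in HEPES-buffered Hanks' solution for 45 minutes, protected from light, at the loading temperature used for the honeybee receptor. Wash twice with dye-free solution. Leave for 20 minutes in the dark to complete de-esterification. Record for eight minutes at room temperature, including a baseline before agonist addition. Report peak ΔF/F alongside the buffer and untransfected controls.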